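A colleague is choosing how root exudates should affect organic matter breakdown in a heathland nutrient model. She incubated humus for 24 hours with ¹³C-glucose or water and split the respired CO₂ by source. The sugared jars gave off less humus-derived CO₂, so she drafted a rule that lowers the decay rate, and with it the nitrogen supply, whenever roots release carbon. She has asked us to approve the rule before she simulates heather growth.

The rule cuts nitrogen supply, yet only carbon was measured. Microbes fed sugar can respire less humus while mineralising its nitrogen several times faster, so the sign could be wrong.

She should repeat the incubation with parallel jars given about 3 mg N/kg as ¹⁵NH₄Cl. From ammonium-N (M) and its ¹⁵N excess (E) at 0, 4 and 24 hours, gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). If both fluxes fall relative to controls, a brief slowdown is supported. If mineralisation rises, the fluxes are decoupled and should not share one multiplier.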